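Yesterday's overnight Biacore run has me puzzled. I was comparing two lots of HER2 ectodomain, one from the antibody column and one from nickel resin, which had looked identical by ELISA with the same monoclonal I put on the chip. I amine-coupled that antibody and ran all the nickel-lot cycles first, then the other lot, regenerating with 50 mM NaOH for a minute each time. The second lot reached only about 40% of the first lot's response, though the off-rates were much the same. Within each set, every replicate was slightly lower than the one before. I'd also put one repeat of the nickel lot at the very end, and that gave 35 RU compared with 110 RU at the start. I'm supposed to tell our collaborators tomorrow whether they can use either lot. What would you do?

I'd tell them that both lots look usable, pending a short confirmation run. The nickel lot itself fell to 32% of its starting response, so loss of chip activity can explain the second lot's 40%. The NaOH is most likely denaturing your antibody, and the matching off-rates and ELISA are reassuring.

Check the baseline between cycles. If it climbs, uncleared HER2 is blocking sites instead.

Today, couple a fresh flow cell and try 10 mM glycine, pH 2.5, for 30 seconds, going lower only if needed. Once five cycles give stable responses, alternate the lots at matched concentrations in triplicate. Agreement within about 10 to 15% would satisfy me.

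If regeneration remains troublesome, capture fresh antibody each cycle on an anti-Fc surface. Don't quote affinities or relative activities from yesterday's run.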